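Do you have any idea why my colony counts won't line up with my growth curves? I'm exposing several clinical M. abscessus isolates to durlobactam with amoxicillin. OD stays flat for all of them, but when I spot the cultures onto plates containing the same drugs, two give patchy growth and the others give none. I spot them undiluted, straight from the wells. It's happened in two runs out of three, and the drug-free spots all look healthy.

Most likely the two readouts aren't in conflict. Flat OD only means no net growth above the reader's detection limit, roughly 10⁷ CFU/mL, so plenty of cells can be alive, as your drug-free spots show. Undiluted spots on drug agar then test whether those survivors can grow there, which isn't a viable count.

I'd consider these explanations for the patches, in order:

1. Dense spots or clumps are escaping the drugs. Aggregates shelter cells and concentrate β-lactamase, and their uneven transfer would explain two runs out of three. Check whether those two isolates are rough, disperse them by vortexing with glass beads, and match starting CFU.
2. The plates are losing activity, allowing tolerant survivors to grow late. Both drugs decay during incubation. Add them to agar at about 50 °C, use plates within a day and read on fixed days. Check whether the positive runs used older plates or later readings.
3. Those two isolates have a less susceptible subpopulation, MICs close to the plate concentration, or resistance that broth misses. Durlobactam resistance, notably from PonA1 loss, can show on agar while barely changing the broth MIC, though whether that holds with amoxicillin present is uncertain. These become more likely if it's always the same two and discrete colonies persist after dilution.

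One run should separate these. Sample at time zero and at your endpoint, mixing well because cells settle. Pellet and wash to remove carried-over drug, then make tenfold dilutions to 10⁻⁵ in saline with 0.05% Tween 80. Spot 10 µL in triplicate on fresh drug plates and drug-free plates, with unexposed cultures alongside, and read at days 3, 5 and 7. Use the drug-free counts to compare with OD, since healthy-looking confluent spots can hide a hundredfold kill.

Growth that vanishes abruptly on dilution indicates an inoculum effect, while growth only on older plates or late in incubation suggests decay. If colonies fall in proportion to dilution, freeze a few and retest their MICs by agar dilution, using durlobactam alone and with amoxicillin, beside the parent and a susceptible reference. A reproducible rise of fourfold or more over either merits sequencing, including a look at ponA1. If agar MICs are unchanged, use a time-kill to check for tolerance.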